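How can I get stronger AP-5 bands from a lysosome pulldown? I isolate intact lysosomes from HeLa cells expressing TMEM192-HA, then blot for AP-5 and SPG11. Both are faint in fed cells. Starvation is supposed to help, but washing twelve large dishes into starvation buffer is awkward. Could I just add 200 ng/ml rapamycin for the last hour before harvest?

Expect even fainter bands if you do. Within that hour, rapamycin moves the complex off lysosomes, leaving less than in your fed samples. Although both treatments lower mTORC1 signalling, they leave the kinase in different places. It departs during starvation, but an inhibitor holds it on the membrane, possibly obstructing other proteins that rely on the Rags. The obstruction is still a hypothesis. Starve the dishes for an hour, staggering the washes. To check the direction, blot vehicle, starved and rapamycin pulldowns for SPG11 and mTOR, normalising each to LAMP1.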